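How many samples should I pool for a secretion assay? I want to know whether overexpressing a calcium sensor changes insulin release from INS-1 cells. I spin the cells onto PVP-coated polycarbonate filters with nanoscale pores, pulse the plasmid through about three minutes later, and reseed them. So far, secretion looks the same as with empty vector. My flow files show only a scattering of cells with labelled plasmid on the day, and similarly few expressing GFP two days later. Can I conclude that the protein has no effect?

Most people would pool more samples or turn up the voltage. Pooling leaves you measuring mostly untransfected cells, so your null result would still say little. Extra voltage risks damage while leaving the likely problem, the filter surface, untouched.

Centrifugation puts cells over pores, but sealing them within three minutes probably takes fast adhesion. Expect very poor delivery into INS-1 cells on PVP-coated or bare polycarbonate, and dramatically better delivery on alumina. Do not count on fibronectin at this delay, although the evidence there is thin.

1. Choose membranes with 200 nm nominal pores and about 0.6% porosity. Pores per cell equal porosity fraction × (cell diameter / pore diameter)², or about 15 for a 10 µm cell. Wider pores tend to kill more cells.
2. Have them coated with about 12 nm of alumina by atomic layer deposition at 90 °C. This is the change that matters most.
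3. Spin down about 2,700 cells/mm² at 200g for one minute.
4. Place the membrane on 0.2 mg/ml labelled plasmid in water. With electrodes 0.5 mm apart, apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.
5. Pilot your old filters alongside, at the same three-minute delay, with untreated cells and cells pulsed without plasmid. Measure uptake immediately. If it is poor, look for clumping over the next few hours before adjusting the voltage.
6. Reseed a known number of cells, then measure expression and absolute cell count at 48 hours. Viability staining overlooks cells that have washed away.
7. If plasmid lowers the count, try less, accepting that more cells may go untransfected. The link between dose and toxicity is only correlational.

Once your pilot shows that a useful share of cells express the construct, repeat the secretion assay against empty vector and normalise to cell number. Only then can you interpret an unchanged result.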